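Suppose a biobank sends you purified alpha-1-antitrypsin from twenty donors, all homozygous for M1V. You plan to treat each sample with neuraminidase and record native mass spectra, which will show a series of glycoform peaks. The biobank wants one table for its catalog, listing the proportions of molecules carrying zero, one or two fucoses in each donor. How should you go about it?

You may remember that neuraminidase can mislead us with this very protein. Monofucosylated M1V gives relatively more elastase complex than non-fucosylated M1V, and digestion wipes out the difference. Anyone asking how the native inhibitor binds therefore needs an untreated aliquot.

But look at what the biobank wants. Its table is a count of fucoses, and nothing about binding will be inferred. Neuraminidase leaves fucose attached, so the thing we are counting survives. Digestion actually helps, because two fucoses add 292 Da and one sialic acid adds 291 Da, and those are easily confused until the sialic acids are gone.

So use 1 unit of enzyme per 50 μg of protein in 100 mM sodium citrate, pH 5.5, overnight at 37°C. Exchange into 200 mM ammonium acetate and acquire the spectra. Within each glycan branching series, assign the peaks spaced by 146 Da. Sum the intensities for each fucose count and divide by the total to estimate its proportion. Digest all twenty samples and fill in the table from those spectra.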